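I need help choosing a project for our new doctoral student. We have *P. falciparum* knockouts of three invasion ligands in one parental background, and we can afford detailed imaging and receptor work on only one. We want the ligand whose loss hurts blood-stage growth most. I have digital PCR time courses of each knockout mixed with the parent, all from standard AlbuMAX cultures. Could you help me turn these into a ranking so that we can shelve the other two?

Keep all three until you have competed them in human serum too. Your data rank the costs in AlbuMAX, but a ligand's cost can be close to ten times larger in serum. The mutant that now looks least interesting could be the one you want.

1. Prepare one base of RPMI 1640 with HEPES, glutamine and hypoxanthine. Supplement one portion with 0.5% AlbuMAX II and another with 10% non-immune, blood-group-compatible human serum. Include a 50:50 blend if you can.
2. Reserve single supplement lots, record whether the serum was heat-inactivated, and match erythrocytes and handling. Run all arms together, including a fresh AlbuMAX arm.
3. Passage the parent and each knockout separately in each medium for two cycles to let switching effects settle.
4. Mix synchronized rings of each knockout 1:1 with the parent in replicate 5 mL cultures at 5% hematocrit and 1% parasitemia. Feed daily and dilute regularly to 1%.
5. Collect DNA at mixing and every cycle for seven or eight cycles. A weak competitor may be nearly gone by the fifth.
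6. Calibrate your PCR on known DNA mixtures and measure the knockout fraction p. For each well, regress ln[p/(1−p)] on the number of 48-hour cycles, omitting points outside the quantifiable range. The cost is s = −slope.
7. Tabulate s with its standard error by medium, and test each knockout's cycle-by-medium interaction. An intermediate cost in the blend supports a supplement effect.

Now rank the ligands within each medium. Confirm your favorite in both, using another serum pool, another red-cell donor, and an independent clone or complemented line. If its defect appears mainly in serum, budget for serum in the student's project. If the media agree closely, AlbuMAX will do.

The evidence rests on few lines, the mechanism is unknown, and some costs are greater in AlbuMAX. Neither ranking establishes importance in patients.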